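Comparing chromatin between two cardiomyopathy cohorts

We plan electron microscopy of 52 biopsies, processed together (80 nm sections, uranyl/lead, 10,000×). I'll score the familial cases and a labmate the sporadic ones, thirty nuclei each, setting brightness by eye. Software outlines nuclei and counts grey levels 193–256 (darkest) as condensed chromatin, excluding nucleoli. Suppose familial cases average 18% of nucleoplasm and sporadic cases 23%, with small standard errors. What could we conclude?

Let's walk from tissue to number and ask what else can make a pixel dark. Fixation and dehydration clump chromatin and shrink nuclei. Uranyl and lead stain RNA and protein as well as DNA, lead can leave precipitate, and a thicker section looks darker throughout. Processing everything together should spread most of that across both cohorts, provided collection and fixation were alike and grids were interleaved. Those steps would need to track diagnosis to explain our gap, and we have no particular reason to think they do.

Next comes brightness, which looks like a viewing convenience. But our software counts everything beyond a fixed grey level, so moving the brightness effectively moves the threshold. Chromatin shades continuously into nucleoplasm, leaving many pixels near that boundary. If roughly half a percent of the pixels occupy each grey level there, a shift of just ten levels out of 256 gives our whole five-point difference. Two careful people could easily differ by that much. Any judgement about where the nucleolus ends and its surrounding chromatin begins adds a smaller personal bias.

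Now we look at who does what. One person scores every familial case and the other every sporadic case, so scorer and cohort are the same variable. Thirty nuclei per biopsy average away random scatter while preserving a consistent preference for darker images. The small standard errors would look just the same, and no statistical adjustment can separate the two explanations.

We therefore couldn't conclude that the cohorts differ in chromatin condensation, since 18% against 23% could come entirely from the scorers. We should keep the raw images, normalise them automatically to an internal reference such as Z-disks, fix the nucleolus rule, and have both people score the same coded images from both cohorts. If the gap persists within each scorer, with the patient as the unit, we can call it a cohort difference.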